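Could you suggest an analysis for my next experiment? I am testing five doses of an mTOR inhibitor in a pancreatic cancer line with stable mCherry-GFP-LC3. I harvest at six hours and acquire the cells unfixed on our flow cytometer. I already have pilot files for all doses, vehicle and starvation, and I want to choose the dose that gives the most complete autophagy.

Score the loss of each fluorophore separately. Degradation can pull mCherry down almost as much as GFP by your harvest, leaving their ratio nearly flat despite real flux.

Dose a line expressing mCherry-GFP without LC3 in parallel to capture nonspecific changes. Per channel, calculate F = treated/vehicle, then R = F(LC3 line)/F(control line). Autolysosome formation is 1 − R(GFP), and degradation is 1 − R(mCherry). Favour doses where both exceed vehicle variation, since GFP loss alone suggests lagging degradation. Not every lab sees early mCherry loss, so look for it in your pilot files.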